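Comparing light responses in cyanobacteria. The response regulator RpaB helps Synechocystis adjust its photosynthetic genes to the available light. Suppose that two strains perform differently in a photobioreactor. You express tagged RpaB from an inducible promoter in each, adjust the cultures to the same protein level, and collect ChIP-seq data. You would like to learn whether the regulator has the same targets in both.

Equally abundant regulators can differ about fivefold in phosphorylation, which can conceal sites in either strain. Repeat ChIP-seq in both at a low inducer dose and one roughly fourfold higher. Measure each condition's phosphorylated fraction as shifted over total signal on Phos-tag gels, using cold, unboiled extracts. Accept sites as shared when each strain passes identical thresholds at either dose. Read individual enrichments alongside those fractions, keeping promoter and non-promoter sites apart, because peak numbers cannot rank activity. Findings vary among laboratories, so check your regulator's response in a kinase-deficient mutant.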